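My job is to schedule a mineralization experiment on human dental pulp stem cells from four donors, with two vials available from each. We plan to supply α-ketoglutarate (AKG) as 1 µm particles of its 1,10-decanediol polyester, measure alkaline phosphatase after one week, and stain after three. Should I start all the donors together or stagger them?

Either schedule commits scarce cells to a material that is more than its active ingredient. As a copolymer degrades, cells meet each of its components, and the supposedly passive one can cancel or reverse the intended response.

In pre-osteoblasts, AKG particles made with decanediol suppress differentiation, while those made with 1,8-octanediol promote it. Diol toxicity probably contributes. I don't know whether pulp cells engulf as much or rank the diols the same way, so this is only a suspicion. If it holds, though, I'd use up four donors' cells and wrongly call them all unresponsive to AKG.

So the calendar starts with choosing a diol on tolerability, whatever its release rate. I'll book 36 hours at 120 °C under vacuum to make the equimolar octanediol polyester, then three weeks for a pilot from one vial. That will compare both polymers at matched size and several doses with untreated, PLGA and free-diol wells, reading proliferation, alkaline phosphatase and mineral. Harmless free diol won't clear a polymer, since uptake may concentrate it. The other vials stay frozen until a finished particle outperforms the controls.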